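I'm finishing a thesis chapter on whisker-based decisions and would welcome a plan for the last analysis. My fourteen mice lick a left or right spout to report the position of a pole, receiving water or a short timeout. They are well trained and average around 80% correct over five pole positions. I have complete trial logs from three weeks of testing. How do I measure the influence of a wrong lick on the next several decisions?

Most people regress choice on history across all trials. However, mice sometimes stop attending and lick one spout for a while, generating enough errors to flip apparent switching into repetition. Make the state-separated fit your headline result.

1. For each mouse, regress choice on pole position, session bias, and seven lags each of rewarded and unrewarded choices (right +1, left −1, otherwise zero).
2. Check for positive error weights that barely decay, and repetition that increases along error runs. Both suggest disengagement.
3. Fit a hidden Markov model with logistic choice states (a GLM-HMM), using position and bias inputs and several initialisations. Compare one to four states on held-out sessions.
4. Call steep, accurate states engaged, assign trials above 0.8 posterior probability, and vary that cutoff.
5. Refit each group with its original lags. Report engaged, disengaged and pooled weights, with intervals and error counts.
6. Recheck step 2 on engaged trials, and run everything on simulated state-switching mice lacking history effects.

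Evidence for engaged switching is limited, so claim it only if your error weights are more negative than that null.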